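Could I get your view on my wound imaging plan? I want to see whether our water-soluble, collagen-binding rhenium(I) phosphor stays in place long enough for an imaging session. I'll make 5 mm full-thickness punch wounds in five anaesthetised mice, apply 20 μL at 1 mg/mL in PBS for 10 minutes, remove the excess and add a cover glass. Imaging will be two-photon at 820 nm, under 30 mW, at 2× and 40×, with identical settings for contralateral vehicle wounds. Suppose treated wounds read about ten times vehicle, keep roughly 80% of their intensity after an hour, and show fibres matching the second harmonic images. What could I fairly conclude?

Let's start with the cover glass, which also cuts the wound off from air. Oxygen quenches rhenium phosphorescence, so falling oxygen could brighten the remaining probe and hide some loss. For half the probe to leave while we read 80%, we'd need 1.6-fold brightening after our first image. But a thin fluid layer over respiring tissue should settle within minutes, and collagen binding probably gives some shielding. If we let it settle before taking the baseline, drift that large is unlikely. Bleaching would work the other way, making retention look worse.

Next, could we be seeing the tissue itself, or free probe trapped in the PBS film? Vehicle wounds put autofluorescence and second harmonic leakage at about a tenth of our signal. Free probe would give a diffuse glow, whereas we see fibres matching an independent collagen image.

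So we can fairly conclude that the probe labels wound collagen and stays sufficiently bright and localised for an hour's imaging under these covered conditions. We should report 80% as signal retained, since it isn't an exact count of bound molecules. Resistance to irrigation and persistence over days would need their own tests.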